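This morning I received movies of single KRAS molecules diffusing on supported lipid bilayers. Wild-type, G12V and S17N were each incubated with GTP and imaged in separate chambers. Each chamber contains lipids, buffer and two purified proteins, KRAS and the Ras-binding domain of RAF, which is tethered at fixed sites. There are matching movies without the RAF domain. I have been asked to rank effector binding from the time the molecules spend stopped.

Could stopping reflect another partner? In stimulated cells, S17N can stop more than active KRAS, probably because it holds the heavily trapped activator SOS1, although reports vary and that needs checking in each cell system. These chambers contain no exchange factor, and RAF's domain is the only anchored partner, so the ordinary reading applies.

I will divide stopped time by tracked time, subtract each variant's value without RAF, and rank the differences. More stopping means more effector binding, and S17N is a reasonable negative control here.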